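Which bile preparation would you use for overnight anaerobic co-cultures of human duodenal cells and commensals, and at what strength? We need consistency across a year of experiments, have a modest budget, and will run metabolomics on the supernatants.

I'd use a defined mix of conjugated bile salts at the fasted level of 4 mM total with 1 mM phosphatidylcholine, which protects the cells. It is reproducible and gives a clean metabolomics background.

- Combine sodium glycocholate, glycochenodeoxycholate, taurocholate and taurochenodeoxycholate at roughly 35:35:15:15. Buy single lots and freeze aliquots.
- Pilot 0, 1, 2 and 4 mM overnight under apical anoxia with bacteria present, since deconjugation can increase toxicity. Keep the highest that preserves co-culture TEER and viability, even if bile-only or bacteria-only wells fail. Commensals can reduce bile damage, and less bile may permit overgrowth.
- Include medium-only blanks, because bile salts and phospholipid suppress ionisation in LC-MS.

If that costs too much, FaSSIF powder (3 mM taurocholate and 0.75 mM lecithin as normally prepared) is convenient, provided bile acid metabolism isn't your focus. I'd avoid crude ox or porcine bile, whose variable composition and extra metabolites would complicate your analysis.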